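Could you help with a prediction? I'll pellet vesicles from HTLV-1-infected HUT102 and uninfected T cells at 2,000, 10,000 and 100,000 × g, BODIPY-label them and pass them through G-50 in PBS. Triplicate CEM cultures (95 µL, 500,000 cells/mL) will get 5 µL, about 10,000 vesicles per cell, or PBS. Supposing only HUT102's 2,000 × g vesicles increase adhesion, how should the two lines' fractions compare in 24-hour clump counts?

The HUT102 2,000 × g fraction should give the most clumps at 24 hours. Its 10,000 and 100,000 × g fractions, and all three fractions from uninfected cells, should stay near the PBS background. The two lines should therefore differ only in the 2,000 × g comparison.

Each well holds about 47,500 cells, which settle close enough to meet frequently over a day. Greater adhesion makes more of those contacts persist as visible aggregates. CEM cells can cluster a little on their own, so expect some clumps everywhere. The size of the increase can't be predicted from your supposition.

Could the labelling itself cause clumping? It would have to affect one preparation selectively, yet all six receive the same treatment, G-50 removes most free dye, and every well receives the same 5% addition of PBS or vesicles in PBS. It is unlikely to change the ranking. With vesicle numbers also matched, the excess clumps would reflect greater adhesive activity per particle in that HUT102 fraction.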